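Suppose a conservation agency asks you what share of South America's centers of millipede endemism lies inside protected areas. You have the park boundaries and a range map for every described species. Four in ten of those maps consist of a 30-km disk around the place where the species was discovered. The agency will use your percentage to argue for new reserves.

Your percentage depends on getting the centers right. One record usually understates a range, so with inverse-area weights you would partly be measuring how well parks protect collectors' favorite stops. Before any overlay, give each species 1/(range area + c) and total by cell. Begin with c at 60,000 km², some twenty disks, because a disk or two barely helps. This is only a rule of thumb. Scan from zero to 120,000, and take the lowest value that dims the scattered dots yet preserves well-established small centers. Then calculate coverage.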